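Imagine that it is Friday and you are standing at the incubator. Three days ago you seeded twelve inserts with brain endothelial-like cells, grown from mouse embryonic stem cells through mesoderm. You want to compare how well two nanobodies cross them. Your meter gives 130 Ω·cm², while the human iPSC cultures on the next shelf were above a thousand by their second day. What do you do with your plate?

You feed it, today and every day, with retinoic acid in the medium. These mouse cells seal slowly, and you can expect resistance to more than double by about Tuesday. Add nanobodies now and you will largely measure gaps. Wait for the plateau, generally days five to ten, and choose inserts at 300 Ω·cm² or higher. Let your meter pick the day, since that timing comes from just one line. And coat with collagen IV and fibronectin. Laminin-511 sounds more natural, but it costs you about half your resistance.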